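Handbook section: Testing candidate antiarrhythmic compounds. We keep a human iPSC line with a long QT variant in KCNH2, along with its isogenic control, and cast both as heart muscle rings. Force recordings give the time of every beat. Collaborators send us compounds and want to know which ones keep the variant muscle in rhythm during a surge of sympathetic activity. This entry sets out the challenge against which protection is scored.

The customary challenge is bath isoprenaline, but it can make mutant rings more regular, leaving nothing to rescue. KCNH2 variants can also make sympathetic neurons hyperactive, and a bath agonist skips those cells.

1. Fuse a day-40 variant sympathetic organoid to each four-week variant ring and culture for six weeks, so that the trigger is present. Prepare all-control tissues alongside.
2. Cast spares, because about a third may not respond. Report those tissues.
3. Record a baseline at the calcium level giving half-maximal force, so that each tissue has its own reference.
4. Add 100 nM atropine to block the effects of the organoid's cholinergic neurons.
5. Fire the neurons with 30 µM nicotine. Calculate the standard deviation of interbeat intervals over the first 30 seconds, since the response can fade.
6. Apply the compound and repeat nicotine. Include vehicle repeats, because desensitization can imitate protection.
7. Use 1 µM propranolol pretreatment and 50 µM mexiletine as references. Irregularity can survive the former and yield to the latter, although that mexiletine dose exceeds clinical levels.

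Few variants have been examined, so confirm that yours produces irregularity before scoring compounds.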